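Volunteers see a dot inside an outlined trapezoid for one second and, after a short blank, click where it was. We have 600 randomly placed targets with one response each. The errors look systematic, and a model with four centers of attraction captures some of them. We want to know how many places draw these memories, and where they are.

A position x leaves a noisy trace s. Suppose observers share a prior π and sample their response r from the posterior:

p(r|s) = p(s|r)π(r)/p(s).

One reproduction therefore follows T(r|x) = ∫p(r|s)p(s|x)ds. This shifts uniform targets only slightly, and a four-center fit returns four however many peaks π has.

Now draw targets from π itself:

∫T(r|x)π(x)dx = ∫p(r|s)p(s)ds = π(r).

Thus π is stationary, and repeating T approaches it without specifying any count.

So start 500 chains at random positions, passing each response to a new observer as their target. Run about 20 rounds, continuing if the distribution still changes. Smooth the endpoints with Gaussians 0.025 of image size wide. Expect graded regions near edges and vertices. Moving four centers to the corners would leave four untested.

Count peaks that survive halving the chains and varying the smoothing, and state the bandwidth and exposure. Check the shared-prior assumption with within-person chains. Because low noise also collects responses, confirm that neighboring errors align more often than chance.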